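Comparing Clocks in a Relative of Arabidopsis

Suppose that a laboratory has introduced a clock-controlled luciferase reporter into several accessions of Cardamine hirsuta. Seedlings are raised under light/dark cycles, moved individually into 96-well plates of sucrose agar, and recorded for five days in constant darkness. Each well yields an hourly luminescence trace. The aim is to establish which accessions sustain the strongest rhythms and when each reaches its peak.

Most people would first return the loaded plates to the growth cabinet for a few days of recovery. In Arabidopsis, this can weaken the very rhythm being measured. With each extra light/dark cycle in the wells, traces damp more and periods scatter, and after three cycles roughly a quarter of seedlings may be unfittable. Phase slips about an hour later per cycle over those first days. The evidence comes from one laboratory, rests mainly on one reporter, and does not clearly separate confinement from age, so another species needs its own check.

Begin with a pilot. Give control seedlings zero, one, two or three cycles in the wells, timing transfers so that all are the same age at recording. Include the solvent if a chemical treatment is planned.

For the main comparison, make no extra cycles the default. Finish entrainment on the growth plates, transfer late in the light period (at about six days old for Arabidopsis), and record from that dusk. Above all, give every accession the same time in the wells. If runs start on different days, stagger sowing and transfer so that no loaded plate waits. If a treatment requires a stay, choose the shortest that works and add seedlings to cover the pilot's failure rate.

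Fit all traces by FFT nonlinear least squares over the same window of at least three cycles. Take phase from the second circadian peak and precision from the standard deviation of period. Report the percentage of failed fits. Because averaging relative amplitude error (RAE) over successful fits omits the weakest seedlings, also score each failure as 1:

Inclusive mean RAE = (sum of fitted RAEs + number of failures) / total seedlings.

Higher values indicate weaker rhythms. Finally, plot these measures and damping against days in the wells. If controls deteriorate, an apparently stronger or earlier rhythm may partly reflect protection from that deterioration.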